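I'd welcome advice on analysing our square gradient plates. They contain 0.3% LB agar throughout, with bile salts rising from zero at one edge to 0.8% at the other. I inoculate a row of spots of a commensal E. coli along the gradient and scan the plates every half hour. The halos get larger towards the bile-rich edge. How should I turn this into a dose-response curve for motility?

Build the curve from videos of cells grown and kept in broth at each dose, measuring swimming speed and the proportion moving. Your bile gradient may also be a firmness gradient: 0.3% agar can soften with just 0.1% bile salts, letting halos widen regardless of motility. This effect is poorly quantified, so check how far identical beads sink across a sterile plate.

For supporting evidence, gently wash cells from each dose, put them directly into uniform bile-free plates and measure early. Firmness then matches, but a flat curve could merely mean that the response faded after washing.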